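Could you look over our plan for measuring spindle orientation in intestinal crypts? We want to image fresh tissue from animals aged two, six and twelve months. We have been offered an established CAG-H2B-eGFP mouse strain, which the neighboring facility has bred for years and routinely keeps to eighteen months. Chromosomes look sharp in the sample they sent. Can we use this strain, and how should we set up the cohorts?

Yes, use the strain you have been offered. The known worry with CAG-H2B-eGFP concerns pigs, which can seem normal as newborns and develop neurodegeneration at three to five months, probably because they make too much fusion protein. For them, a weaker reporter expressed from ACTB is preferable. Your animals are mice, which tolerate this reporter, and the strain is already kept beyond your oldest time point. There is no reason to engineer a replacement.

Cross carriers to wild types of the same background and identify positive pups by genotyping or ear-punch fluorescence. Spread litters and sexes across the three ages, and follow ordinary colony health procedures.

Run a small pilot to find illumination that resolves anaphase without stalling division, and use the variation between animals to set cohort sizes. Collect three-dimensional stacks, then measure the angle between the axis of chromosome separation and the local epithelial plane. Keep the intestinal region and time since dissection consistent. Score without knowing the age, and treat each mouse as the independent replicate.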